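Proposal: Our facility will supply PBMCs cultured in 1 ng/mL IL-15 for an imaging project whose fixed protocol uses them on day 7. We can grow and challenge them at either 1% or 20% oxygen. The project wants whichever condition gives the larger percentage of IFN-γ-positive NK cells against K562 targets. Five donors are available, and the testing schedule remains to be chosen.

Review: Two conditions will be ranked after days of culture, and rankings can flip as early effects fade or controls drift. That may well happen here. Hypoxic NK cells in such cultures respond less often on day 3, but produce IFN-γ more often than controls on day 7, probably because the controls divide and lose output. A late test would mislead anyone asking whether hypoxia ever suppresses the response.

These cells, however, will be used only on day 7. Whichever condition leads then is the right choice, however it got there. Simply test on that day. Split each donor's cells between the conditions, challenge for five hours at the assigned oxygen level, subtract unstimulated values, and supply the condition with the higher IFN-γ percentage.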